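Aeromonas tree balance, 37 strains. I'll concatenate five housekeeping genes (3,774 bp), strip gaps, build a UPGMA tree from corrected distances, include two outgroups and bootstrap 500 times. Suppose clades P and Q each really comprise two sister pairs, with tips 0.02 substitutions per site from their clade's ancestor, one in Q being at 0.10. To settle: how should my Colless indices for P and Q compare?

Both true clades have a Colless index of zero, since every node splits its tips evenly. However, UPGMA joins the most similar sequences first, which reliably recovers sisters only when rates are roughly equal. Q has a fivefold difference in root-to-tip length.

Call its pairs A with B and C with D, where D is the fast tip. A and B are less than 0.04 apart, and C is 0.04 from each. C's distance to its true sister D is between 0.08 and 0.12, depending on their shared stem. UPGMA therefore joins A and B, adds C, and adds D last, making a ladder.

Sampling noise is unlikely to rescue this, because you are comparing roughly 150 substitutions with 300 to 450. Bootstrapping will probably support the wrong topology strongly, and neither distance correction nor outgroups removes the clock assumption.

Expect 0 for P, provided its internal branches are resolved, and 3 for Q, the maximum for four tips. If neighbouring strains are closer to A, B and C than D is, D may fall outside Q altogether. The difference is an artefact, so calculate balance on an outgroup-rooted maximum likelihood or neighbour-joining tree, where both should score 0.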